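A fly geneticist would assume that a normal-sized PCR product, after a transposon has jumped out, means a normal gene. I read that such a line can still lack the protein, possibly owing to a tiny regulatory lesion farther away. Sorting by band size throws that mutant out.

My other reading was on metabolite spectra. On certain instruments, a preset intensity floor removes the faint companion ions needed to assign a compound's mass. Easing the later signal-to-noise setting recovers nothing, since the floor acts first.

Each screen recognises the conspicuous positives and disposes of the others before they get a proper test. Now for my own job.

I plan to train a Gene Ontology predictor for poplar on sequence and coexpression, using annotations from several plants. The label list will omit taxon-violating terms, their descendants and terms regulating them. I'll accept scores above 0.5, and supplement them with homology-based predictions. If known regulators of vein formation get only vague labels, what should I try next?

I'd be tempted to lower the score cutoff, but my label list acts first, like the intensity floor. My discarded mutant would be regulation of vasculature development, which plant curators use even though the regulated process has been confined to vertebrates. I would blame the model for missing a label it was never offered.

Since pruning removes real plant terms, I'll rebuild the list from experimental annotations across green plants, adding plant-only terms and ancestors. I'll read the evidence for each constraint conflict, and map stray homology predictions to their most specific allowed ancestors. Better accuracy isn't established, so after retraining I'll test on held-out experimental annotations.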